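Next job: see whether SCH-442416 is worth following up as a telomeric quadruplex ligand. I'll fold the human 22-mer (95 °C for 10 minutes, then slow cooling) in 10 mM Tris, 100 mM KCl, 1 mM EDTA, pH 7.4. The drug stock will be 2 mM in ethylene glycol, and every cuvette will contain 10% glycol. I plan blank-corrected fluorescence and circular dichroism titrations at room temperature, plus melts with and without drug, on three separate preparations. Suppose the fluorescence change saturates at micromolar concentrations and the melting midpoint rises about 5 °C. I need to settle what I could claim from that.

The first thing I'd consider is whether glycol changes the target. Cosolvents lower water activity and can push telomeric DNA towards a parallel fold, but large changes generally need much more than 10% of a small glycol. In 100 mM KCl, the 22-mer should remain folded and predominantly hybrid, perhaps slightly stabilised. Because glycol is matched in every cuvette, it cannot itself explain the drug-dependent melting shift. Your drug-free CD spectrum will show the starting fold, with a maximum near 290 nm and a shoulder near 270 nm expected.

The fluorescence could also mislead through inner filtering or loss of this poorly soluble compound, neither of which blank subtraction removes. Inner filtering is only a few percent when absorbance at the working wavelengths is below about 0.05, so check that before fitting. These effects could distort the apparent affinity, but neither would readily raise the DNA's melting midpoint by 5 °C, well beyond the usual scatter of roughly 1 °C.

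Taken together, those results would support the claim that SCH-442416 binds and modestly stabilises the human telomeric quadruplex in vitro, in potassium buffer with 10% ethylene glycol. Report an apparent micromolar affinity, fitted with allowance for binding-partner depletion, and give the drug-to-DNA ratio for the melting shift. An unchanged CD shape would indicate that the overall fold is retained. You would not have established binding site, selectivity or cellular activity, but it would merit follow-up, starting with competition against duplex DNA.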